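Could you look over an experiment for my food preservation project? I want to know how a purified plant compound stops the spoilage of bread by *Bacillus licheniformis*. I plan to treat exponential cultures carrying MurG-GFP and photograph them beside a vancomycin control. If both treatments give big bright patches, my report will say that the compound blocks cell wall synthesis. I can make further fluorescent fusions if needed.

Make a GFP-MreB strain and test whether the protein keeps moving. Overlay two frames taken 30 seconds apart, scoring only unclustered MreB on the membrane. Shifted spots indicate ongoing wall synthesis, and stationary spots indicate a stall.

Patches cannot settle this. In *B. subtilis*, vancomycin and nisin cluster MurG and halt MreB, but the ionophore valinomycin clusters MurG while MreB travels on. Expect the same ambiguity in your species, and check by running all three drugs. Valinomycin needs medium with 300 mM KCl and its own untreated control.

Use doses that cut growth by 50–70% without lysis, and image at 10 and 30 minutes. Test depolarization with DiSC3(5), at 1 µM in 1% DMSO, together with GFP-MinD, which alone also responds to some non-depolarizing drugs.

If patches appear, you can safely write that the compound redistributes MurG. Stating that it drags MurG into fluid membrane domains would go too far, since that is only the likeliest account even for valinomycin. Report stalled wall synthesis only if MreB stops and your references behave as expected.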